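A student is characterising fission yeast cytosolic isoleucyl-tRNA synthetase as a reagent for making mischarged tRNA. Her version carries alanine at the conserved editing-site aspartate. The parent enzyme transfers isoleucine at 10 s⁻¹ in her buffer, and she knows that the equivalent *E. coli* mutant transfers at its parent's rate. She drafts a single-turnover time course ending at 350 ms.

**What rates should she prepare for?**

She should cover 2 to 10 s⁻¹. This substitution can slow synthesis despite its remoteness, and *E. coli* does not reliably predict other orthologues.

**What could go wrong with her draft?**

At 2 s⁻¹, transfer would be only half finished by 350 ms, leaving the plateau undefined.

**How can she tell whether her enzyme is slower?**

Evidence across species is thin, so she must measure it. Background-corrected product at 0.21 s divided by that at 2.8 s gives f, and k = −ln(1 − f)/0.21 s.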